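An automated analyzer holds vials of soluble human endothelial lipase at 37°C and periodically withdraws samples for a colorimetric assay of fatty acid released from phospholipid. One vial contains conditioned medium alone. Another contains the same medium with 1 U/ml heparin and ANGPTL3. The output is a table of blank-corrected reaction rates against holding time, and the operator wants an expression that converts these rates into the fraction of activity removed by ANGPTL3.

Simply dividing one vial's rate by the other's would charge ANGPTL3 with losses caused by heparin. To see why, assume first-order decay from a starting activity A₀. The untreated vial gives

U(t) = A₀ exp(−k₀t).

Heparin changes the decay constant to k₁. If ANGPTL3 leaves a fraction f(t) of the otherwise surviving activity, the treated vial gives

T(t) = A₀ exp(−k₁t) f(t).

Their ratio is therefore

T/U = f(t) exp[−(k₁ − k₀)t].

A₀ has already canceled, so normalizing to time zero cannot remove the exponential. Each k equals ln(2)/half-life. Taking rough planning half-lives of 25 minutes without heparin and 15 with it, T/U is near 0.6 at half an hour even when f = 1.

To eliminate that factor, load a heparin-only vial and sample it on the same schedule:

H(t) = A₀ exp(−k₁t).

Then inhibition is 1 − f(t) = 1 − T(t)/H(t).

Expect a value near zero, since this dose blocks ANGPTL3, and include an ANGPTL3-only vial to confirm that the inhibitor works. The planning half-lives are weakly established, so estimate your own from the slopes of ln U and ln H against time.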